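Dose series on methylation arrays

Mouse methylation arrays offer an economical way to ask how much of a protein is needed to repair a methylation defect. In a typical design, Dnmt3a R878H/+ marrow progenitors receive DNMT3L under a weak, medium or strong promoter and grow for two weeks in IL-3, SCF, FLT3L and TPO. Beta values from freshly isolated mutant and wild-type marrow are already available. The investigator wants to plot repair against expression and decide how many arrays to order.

The curve's zero-dose point must come from empty-vector cells cultured equally long. R878H heterozygotes retain some DNMT3A activity and partly remethylate unaided, probably because cytokine culture keeps the enzyme abundant. Anchoring the curve on fresh marrow adds that gain to every dose, so even an ineffective promoter can look sufficient.

Select hypomethylated probes from the fresh samples and keep that set throughout. With mutant mean M and wild-type mean W, the expected zero-dose value is C = M + f(W − M), where f is the fraction of the deficit repaired by culture alone. Obtain f from a two-week empty-vector pilot, since the evidence for this drift rests on few replicates in one culture system. Failing that, guess 0.25 to 0.5 and plan for 0.5.

Order enough arrays to detect differences from C. The strongest promoter is unlikely to add more than W − C, and halving the available effect roughly quadruples the replicates required at equal variance. Finally, plot each dose as (treated − C)/(W − C), using the measured control.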